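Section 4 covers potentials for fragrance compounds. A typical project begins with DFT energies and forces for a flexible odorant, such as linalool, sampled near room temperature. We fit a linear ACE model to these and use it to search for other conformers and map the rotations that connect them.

Most people subtract the average energy before fitting, which tells ACE that atomizing the odorant costs nothing. Test errors improve slightly, but unvisited rotational barriers can turn into false valleys.

1. Compute free-atom energies E0(Z) in their ground spin states with your training settings, so that all energies share one scale.
2. Lock the one-body terms to them, and fit forces together with E_total − Σ N_Z E0(Z), where N_Z counts each element's atoms. This is the key step, because it makes the interactions build a binding well.
3. Disable centering and intercepts, since both cancel that constraint.
4. Use a many-body inner cutoff and a low-degree pair basis, because close contacts need smooth repulsion.
5. Penalize rapidly varying basis functions, tuning the penalty on validation errors and extended DFT scans, since validation alone misses distant dips.
6. Verify new scans and snapshots from the model's dynamics with DFT. This practice rests on limited evidence, and barriers may still be overestimated.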